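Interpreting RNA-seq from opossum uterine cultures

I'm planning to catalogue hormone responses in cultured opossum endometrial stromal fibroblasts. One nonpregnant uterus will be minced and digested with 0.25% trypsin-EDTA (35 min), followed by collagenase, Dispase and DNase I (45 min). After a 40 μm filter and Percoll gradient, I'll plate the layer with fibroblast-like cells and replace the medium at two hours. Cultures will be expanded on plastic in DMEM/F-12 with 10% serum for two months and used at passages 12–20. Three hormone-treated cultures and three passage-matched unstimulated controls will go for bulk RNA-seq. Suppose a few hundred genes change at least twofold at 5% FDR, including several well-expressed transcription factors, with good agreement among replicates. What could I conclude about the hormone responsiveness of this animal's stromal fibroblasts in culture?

The sequenced RNA comes from whichever cells survive isolation and expansion. Digestion releases both epithelium and stroma, but the filter retains many gland fragments, Percoll enriches further, and the two-hour medium change removes slowly attaching epithelial cells. Any that remain generally grow poorly in serum on plastic and are diluted over 12–20 passages. A residual 1% would need about a hundredfold induction to double a transcript expressed equally in both cell types. Rare cells could contribute a few epithelial-specific hits, but hardly hundreds of changes including well-expressed transcription factors. Keratin and EPCAM reads, set against vimentin and PDGFRA, provide a check within the same data.

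Expansion also leaves behind slowly growing stromal subsets and can alter receptor levels. Passage-matched controls share that history, so it limits extrapolation to the uterus without creating the treatment difference.

The reasonable conclusion is that this animal's cultured stromal fibroblasts are hormone-responsive, reproducibly changing a few hundred transcripts, including regulatory genes, under the treatment used. These will include both direct and downstream targets. The replicates describe one expanded cell population, so the catalogue does not establish variation among opossums or the response in vivo.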